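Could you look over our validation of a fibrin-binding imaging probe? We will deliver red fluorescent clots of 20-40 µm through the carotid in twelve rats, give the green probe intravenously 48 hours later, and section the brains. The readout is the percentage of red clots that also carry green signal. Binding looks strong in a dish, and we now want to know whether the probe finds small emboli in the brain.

It is customary to borrow a delay like yours from mice, where clots linger for days, but in rats the targets may be gone before the probe arrives. Small fibrin clots can vanish from vessels and parenchyma within a day, leaving your percentage without a denominator.

Find the window first, without probe. Mix the clots with a small, counted dose of far-red polystyrene beads, and collect brains straight after injection and at 1, 3, 6 and 24 hours. That schedule is only a starting guess, because rat evidence is sparse and preparations may differ. The first group shows that clots arrive and stay fluorescent through sectioning. Discard animals with hardly any beads, since delivery failed.

Count both colors in the same sections. The surviving fraction is roughly clots per bead at each time divided by clots per bead at time zero, although breakup can raise it.

Then fit both probe circulation and tissue collection inside the period when targets remain abundant. For any brain without clots, report the tissue searched and leave probe sensitivity undefined.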